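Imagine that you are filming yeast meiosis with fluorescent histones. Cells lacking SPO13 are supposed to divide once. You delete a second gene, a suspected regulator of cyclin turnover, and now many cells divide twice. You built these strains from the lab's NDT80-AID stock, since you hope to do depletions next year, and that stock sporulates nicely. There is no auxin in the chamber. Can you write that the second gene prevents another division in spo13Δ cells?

Ask first what your own spo13Δ strain does. The textbook strain has ordinary Ndt80, and yours does not. Simply attaching a degron can bring this transcription factor down about tenfold, and it needs no TIR1 to do so. Otherwise normal cells cope, yet spo13Δ cells can regain a second division. You may object that all your strains have the tag. They do, but they differ in how much it matters to them.

So take matched meiotic time points and blot tagged beside untagged cells with an Ndt80 antibody. Film the tagged single mutant and the untagged double, then fill in all four genotypes both ways, repeating with independent cultures. Within each background, subtract the fraction of spo13Δ cells dividing twice from the double mutant's fraction. Your deletion can claim only that difference.

Does rescue survive without the tag? Credit the deletion. Does the tagged single already divide twice? The tag suppresses, and restoring Ndt80 should undo that if dosage is responsible. Are both changes required? Say so. Many tags are innocent, and these comparisons are how you find out.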